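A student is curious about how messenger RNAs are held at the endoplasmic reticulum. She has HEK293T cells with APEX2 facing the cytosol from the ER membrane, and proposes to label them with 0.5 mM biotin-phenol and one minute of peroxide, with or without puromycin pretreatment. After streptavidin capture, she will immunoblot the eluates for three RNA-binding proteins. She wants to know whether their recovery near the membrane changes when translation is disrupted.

**Question 1. When does the customary probe dose hold back an APEX2 experiment?**

The recipe of 0.5 mM biotin-phenol and one minute of peroxide was developed for tagging proteins, and its concentration limits yield when it is borrowed for tagging RNA. This happens at the ER membrane and in the mitochondrial matrix of cultured human cells. Someone who needs more captured RNA there should use 5 mM biotin-aniline with a 10-second pulse, which raises recovery without the substantial off-target increase caused by 5 mM biotin-phenol.

**Question 2. Which molecules must carry biotin for this student to get her answer?**

The proteins must carry it. Her biological question concerns messenger RNA, but her signal comes from antibodies detecting proteins that were tagged and captured directly. The amount of RNA tagged never enters that measurement. She is using the protein recipe for its intended purpose, so her proposed conditions are right.

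**Question 3. How should she carry out the experiment?**

1. She incubates the cells with 0.5 mM biotin-phenol for 30 minutes at 37°C, timing the puromycin or vehicle treatment to finish with the incubation.
2. She adds hydrogen peroxide to 1 mM for one minute, leaving it out of the usual negative control.
3. She washes three times with quencher containing 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
4. She lyses the cells in RIPA buffer with quenchers and protease inhibitors, clears the lysates and saves some of each as input.
5. She binds equal amounts of protein to streptavidin beads and washes them stringently.
6. She elutes by heating in reducing SDS sample buffer containing free biotin.
7. She blots inputs and eluates for the three proteins and compares their input-normalized recovery between treatments.

She should go ahead with 0.5 mM biotin-phenol and the one-minute pulse, as she proposed.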